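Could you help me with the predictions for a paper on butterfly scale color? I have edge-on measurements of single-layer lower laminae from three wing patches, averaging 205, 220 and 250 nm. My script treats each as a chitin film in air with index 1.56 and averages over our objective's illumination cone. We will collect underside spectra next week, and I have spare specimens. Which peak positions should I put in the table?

Take your script's peaks and troughs, add 40–80 nm, and tabulate those ranges as empirically corrected predictions. The raw output will probably be too blue, because laminae reflect as if they were 20–25 nm thicker than their cut edges measure. The reason is unresolved, but viewing tilt and metal coating do not account for it.

Treat the ranges as provisional, since agreement across laboratories is uneven. Next week, calculate measured minus uncorrected wavelength for all three patches. If the differences are similar, adopt their mean as your correction and validate it on your spares.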